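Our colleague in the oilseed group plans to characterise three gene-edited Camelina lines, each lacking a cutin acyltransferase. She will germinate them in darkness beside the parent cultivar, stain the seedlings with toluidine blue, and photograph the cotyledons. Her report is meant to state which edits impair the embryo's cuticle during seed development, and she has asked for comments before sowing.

The plan needs a direct measurement on embryos. In Arabidopsis, at least one mutant in cutin biosynthesis has permeable etiolated seedlings even though its fully expanded, immature embryos stain about like wild type. Whether the stages agree in Camelina is an open question, which she can answer for her lines by testing both.

She should date flowers at anthesis and first find when parental embryos are fully expanded, immature and resistant to dye. Arabidopsis uptake starts falling markedly at mid torpedo, but she must establish Camelina's timing herself. Edited and parental embryos should then be dissected together, matched for stage and discarded if injured.

The Arabidopsis conditions are worth trying: one minute in 0.05% toluidine blue and 0.4% Tween-20, then five water rinses. A known leaky line should accompany them, and Arabidopsis ale1-4 embryos would at least verify the dye. With controls working, she can score about 30 embryos per line, extending the stain on fresh edited and parental embryos wherever only seedlings leak.

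I recommend adding this comparison and reporting an embryonic defect only for edits whose embryos show one.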